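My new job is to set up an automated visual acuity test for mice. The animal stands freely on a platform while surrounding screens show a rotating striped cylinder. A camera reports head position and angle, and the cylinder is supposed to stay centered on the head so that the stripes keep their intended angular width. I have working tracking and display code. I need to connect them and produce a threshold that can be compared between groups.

My instinct is to recenter as fast as tracking noise permits, but the mouse sees every correction. Stripes swell on one side and shrink on the other, which can alarm it like a looming object. It jerks, the cylinder follows, and it jerks again. Even accurate tracking can sustain this loop, which could lower apparent acuity. I therefore need deliberately slow recentering.

First, I will set the center to c[t] = (p[t] + ... + p[t−N+1])/N, where p is head position, filling the buffer initially with the first valid position. I will start at 20 frames for 30 Hz, preserving that duration at other rates. The lag is about 0.3 seconds. Stripe rotation and scored head angles bypass the filter. A One Euro filter would smooth least during sudden movements, and a dead zone would pass large jumps, so neither suits.

Next comes the tuning, which matters more than my starting number because the evidence is only qualitative. Dummies and replays cannot react, so I need live mice. I will log head and center positions, look for abrupt movements that follow shifts and cause further shifts, and lengthen the window until those bouts disappear. Every group then gets that window.

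I will also check the cost. A head offset d at screen distance D alters spatial frequency by up to roughly d/D, so 10 mm at 250 mm gives 4% until the animal settles. A platform about 5 cm wide limits this.

Finally, I will score the fraction of frames with head velocity within 9°/s of a 12°/s stimulus, subtracting chance from stationary-grating trials scored against the same velocity trace. Acuity is the half-maximum of a logistic fitted to the falling side of the spatial frequency curve. Healthy C57BL/6 mice should peak near 0.2 cycles/degree, with a threshold near 0.4. Any change in software, frame rate or latency means checking for agitation again.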